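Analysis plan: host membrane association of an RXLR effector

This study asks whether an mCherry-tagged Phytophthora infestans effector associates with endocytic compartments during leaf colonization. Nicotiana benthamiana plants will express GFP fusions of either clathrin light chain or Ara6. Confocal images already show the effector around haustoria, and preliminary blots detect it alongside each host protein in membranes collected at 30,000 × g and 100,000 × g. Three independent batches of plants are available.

The primary sample will be the anti-GFP eluate from the 30,000 × g pellet. Choosing the faster pellet because coated vesicles are small risks losing most of the signal. Plant vesicles retain clathrin as far as the early endosome, so the bait probably captures larger compartments that sediment sooner. The preliminary blots cannot guide the choice, since effector in a crude pellet may occupy other vesicles, including the pathogen's own.

1. Leaves will be inoculated densely, because loaded vesicles are rare, and harvested after three to four days.
2. Tissue will be homogenized without detergent, cleared of debris and spun at 30,000 × g. That pellet will be kept, and its supernatant spun at 100,000 × g.
3. Each pellet will be resuspended without detergent and applied to its own anti-GFP beads. The slower pellet takes priority in any shortage.
4. Eluates representing equal tissue will be scored for total effector and for effector signal divided by captured bait signal. These two values will determine the fraction used subsequently. Endosomal markers cannot decide it, as both captures recover them.

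Four controls must pass. An mCherry-tagged secreted protein that remains outside host cells must be absent from eluates, even if it appears in crude pellets. Capture must remove endoplasmic reticulum, Golgi and chloroplast markers. Effector expressed in the host cytoplasm without its signal peptide must co-precipitate with a known partner but with neither bait. Finally, fluorescent puncta must stain with FM4-64 and disperse in Triton X-100 while bait protein persists.

The expected ranking of the pellets has limited, qualitative support, which is why both will be examined. A positive result will be reported as association. Any claim that the effector lies inside vesicles will require further evidence, such as protease protection.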